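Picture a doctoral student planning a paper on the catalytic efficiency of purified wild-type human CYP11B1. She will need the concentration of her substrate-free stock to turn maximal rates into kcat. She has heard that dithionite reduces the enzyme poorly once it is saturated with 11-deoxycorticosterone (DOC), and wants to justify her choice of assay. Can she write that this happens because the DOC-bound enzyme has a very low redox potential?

She can offer that as a possibility, but she cannot give it as the cause. What she can write without qualification is that dithionite only partly reduces DOC-saturated CYP11B1. A very low potential would fit that behavior, yet the steroid might instead slow reduction or obstruct CO binding. Remember that a spectrum showing leftover ferric enzyme does not tell you why it is left over.

Now consider what matters more for her paper. The CO difference assay can underestimate this enzyme, and the leading suspect is the ferric fraction, which cannot bind CO. Since kcat is maximal rate divided by enzyme concentration, any underestimate raises both kcat and kcat/Km.

Here is how she gets a sound denominator. She dilutes substrate-free enzyme to around 1 µM at room temperature. A suitable buffer contains 50 mM potassium phosphate at pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Where she might have added DOC, she adds the detergent Cymal-5 to 5 mM, which allows the wild type to convert fully. Dithionite comes next and CO last, and she records the absolute spectrum after all three additions.

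What should she look for? The complex appears near 448 nm. A persistent peak near 392 nm reveals unreduced enzyme, and a peak near 420 nm warns of inactive P420. She subtracts the reduced spectrum from the final one and, with a 1 cm path, obtains µM from (ΔA450 − ΔA490) / 0.091.

She also takes a route that bypasses reduction. A fresh aliquot receives 400 µM DOC, she verifies its high-spin peak near 392 nm, and A393 / 0.096 estimates its concentration in µM. Both values need their dilution factors. Her kinetic reactions stay free of Cymal-5, whose substrate-like spin shift hints that it could interfere.

So she should write, "Cymal-5 replaced substrate in the CO assay because DOC-saturated CYP11B1 is incompletely reduced by dithionite." She should base kcat on the CO value if conversion is clean and the estimates agree, and on A393 if they do not.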